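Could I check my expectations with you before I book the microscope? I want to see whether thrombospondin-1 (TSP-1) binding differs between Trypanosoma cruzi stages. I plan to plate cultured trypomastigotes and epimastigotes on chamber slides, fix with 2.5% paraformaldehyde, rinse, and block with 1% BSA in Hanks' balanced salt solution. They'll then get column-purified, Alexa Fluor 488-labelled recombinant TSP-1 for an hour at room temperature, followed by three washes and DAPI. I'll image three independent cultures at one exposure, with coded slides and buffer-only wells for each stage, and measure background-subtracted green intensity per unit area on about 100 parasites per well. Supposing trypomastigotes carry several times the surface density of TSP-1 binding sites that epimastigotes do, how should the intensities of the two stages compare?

The measurement depends on green signal per unit area tracking binding sites per unit surface, so the first thing I'd consider is labelled TSP-1 sticking nonspecifically to fixed parasites. Buffer-only wells correct for autofluorescence but cannot reveal that. However, column purification removes free dye, Alexa Fluor 488 is hydrophilic, and BSA blocking and three washes should leave modest background. Similar sticking on both stages would only shrink the ratio. As a rough illustration, a true fivefold difference would still read as threefold if sticking equalled the whole specific epimastigote signal. Erasing the difference would take background that swamps specific binding or strongly favours epimastigotes, and nothing here suggests either.

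I'd also consider whether shape or fixation could distort the comparison. The stages differ in size, but dividing by area removes most of that effect, and the remaining differences in curvature and flagellar contribution are more likely to be tens of percent than severalfold. Paraformaldehyde can alter some sites and make membranes slightly leaky, but without detergent a protein as large as TSP-1 should bind mainly at the surface. Provided the sites have similar affinity, you needn't saturate them, since the same probe concentration will occupy a similar fraction on each stage.

You should therefore see trypomastigotes clearly brighter than epimastigotes, by roughly the severalfold difference in site density, perhaps somewhat compressed by residual background. Go ahead and book the microscope. Set the common exposure on the trypomastigotes so that they don't saturate the detector, and subtract each stage's own buffer-only value. A well with excess unlabelled TSP-1 would help if you later want to claim specificity, but it isn't needed to predict this outcome.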